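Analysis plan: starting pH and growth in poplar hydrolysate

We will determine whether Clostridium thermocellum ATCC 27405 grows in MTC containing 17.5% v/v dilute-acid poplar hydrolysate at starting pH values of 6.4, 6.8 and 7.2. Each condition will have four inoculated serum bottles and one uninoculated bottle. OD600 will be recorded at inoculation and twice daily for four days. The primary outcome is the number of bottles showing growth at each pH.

The conventional analysis subtracts the uninoculated bottle and scores flat or negative curves as failures, which assumes that both liquids keep the same color. This organism can fade this medium until cultures read below the blank. Although the support is negative readings and noted paling instead of measured color, we will not score failure from those curves alone.

Strong rises will count as growth with the ordinary blank. For flat curves, we will compare culture and blank supernatants at 600 nm against water.

Where the culture supernatant is lighter or the curve is negative, we will use corrected OD = whole-sample OD − the same sample's supernatant OD. This follows from photometry but is untested in this system. To make it available from time zero, every sample, including uninoculated medium, will be protected from air, read against water, centrifuged clear and promptly reread at the same path length. Because sedimenting precipitate mimics cells, apparent or borderline increases will require a rise in pellet protein.

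A bottle will count as not growing when its flat curve comes with matching supernatants, or its corrected series shows no confirmed increase.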